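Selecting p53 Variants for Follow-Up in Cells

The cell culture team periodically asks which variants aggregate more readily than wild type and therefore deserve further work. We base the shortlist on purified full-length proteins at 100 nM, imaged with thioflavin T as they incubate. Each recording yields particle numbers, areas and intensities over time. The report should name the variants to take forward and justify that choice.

The natural first move is to use the plate assay's 20 µM dye and sort variants by count. However, p53 assembly can already be inhibited at 10 µM, so an aggregation-prone variant could be dropped by mistake.

1. Set every variant up with 1 µM dye. That is normally enough to see separate aggregates without significantly altering their formation.
2. Validate it by growing 100 nM protein alongside 0, 0.5, 1, 5 and 10 µM dye. The threshold for interference is uncertain, and you cannot assume that it affects all variants equally.
3. Adjust the finished reactions to a common dye concentration before measuring numbers, areas and intensities, so that differences reflect growth rather than staining.
4. Select the lowest concentration that supports live imaging and behaves like the no-dye reaction. Repeat recordings made at inhibitory levels, because they cannot be reliably rescaled.
5. Average about 50 exposures of 50 ms if particles are dim, since this reduces noise without more dye.
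6. Set the comparison time from a pilot lasting up to 72 hours. Variants may need roughly eight hours to separate from wild type.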